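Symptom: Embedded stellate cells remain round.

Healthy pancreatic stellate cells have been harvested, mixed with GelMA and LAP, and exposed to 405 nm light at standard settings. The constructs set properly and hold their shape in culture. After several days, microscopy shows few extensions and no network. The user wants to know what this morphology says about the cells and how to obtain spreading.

Likely cause: The cells may be dying. LAP and light together can kill them at doses generally thought safe, probably through crosslinking radicals. Activating factors and longer waits will not restore dead cells.

Diagnosis: Apply a live/dead stain. If death is widespread, separate photochemical injury from matrix effects using four gel-free conditions: untreated, light only, LAP only, and LAP with light.

Remedy: The essential change is to load the cells with N-acetylcysteine (NAC) before they meet the gel.

1. Make 1 M NAC (163 mg/mL) in water, bringing it to pH 7 with sodium hydroxide.
2. Immediately before harvest, treat cells with 5 mM NAC in medium for two hours at 37 °C. Much higher concentrations can protect less.
3. Give three PBS washes, because free antioxidant can interfere with setting. Detach and pellet the cells.
4. Suspend one million cells per mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. This is one tenth of the familiar 0.1% w/v.
5. Illuminate promptly, starting at 5.5 mW/cm² for 120 seconds. Irradiance multiplied by time gives the dose, here 660 mJ/cm². Continue in normal medium.

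Pilot with and without NAC, using the least LAP and light that achieve your target stiffness. In tumor co-cultures, only the stromal cells need pretreatment.

Verification: Look for interconnected stars by day 7, while expecting some remaining death. To quantify survival, digest gels in 3 mg/mL collagenase for 30 minutes and run annexin V/propidium iodide cytometry. Screen for unwanted activation by comparing ACTA2, CTGF, IL6 and LIF expression against monolayers, remembering that a match does not demonstrate quiescence.

Limits: Support extends to one week in 10% gels of about 10–20 kPa. Recheck survival for softer gels, longer cultures, more LAP or different cells. Matrices that set without radicals should not require NAC.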